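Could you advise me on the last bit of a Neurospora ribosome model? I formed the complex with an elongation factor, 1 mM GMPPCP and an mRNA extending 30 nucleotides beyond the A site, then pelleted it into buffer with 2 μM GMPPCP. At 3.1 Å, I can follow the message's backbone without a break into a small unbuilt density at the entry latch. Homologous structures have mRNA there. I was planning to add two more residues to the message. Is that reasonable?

Yes, extend the message. Free nucleotide from an assembly mix becomes a candidate when a shortened RNA leaves the latch empty and a disconnected blob appears there. Your mRNA runs through the site, and you can trace it into the density, so the homologs give the natural reading. Here is how I would proceed.

First, count forward from the codon paired in the P site to establish which residues of your construct come next. Rely on that count for their identities, since the density alone may not distinguish the bases.

Next, add the residues one at a time, placing each phosphate in the backbone density before adjusting the sugar and base. Use the homologous structures as a guide to starting conformations.

Then refine with RNA geometry restraints against one half-map, and check the agreement with the second. Inspect sugar puckers and any clashes with the latch.

Stop building where the backbone fades, as downstream mRNA is often mobile. You can describe the result simply as mRNA passing through the entry latch.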